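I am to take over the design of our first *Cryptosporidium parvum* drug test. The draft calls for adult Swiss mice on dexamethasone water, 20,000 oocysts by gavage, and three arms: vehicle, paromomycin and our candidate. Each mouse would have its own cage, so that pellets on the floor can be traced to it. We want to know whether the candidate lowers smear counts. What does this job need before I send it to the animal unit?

Above all, I need vehicle mice that shed well, and the draft puts that at risk. Immunosuppressed this way, mice living alone shed several-fold to tens of times fewer oocysts than grouped ones, and a third or so, perhaps more, show none. Social stress or re-exposure among cagemates might explain it, but nobody knows. With controls that low, even paromomycin might seem to do nothing.

Do I need separate cages at all? We aren't asking anything that requires blocking transmission, and we have no record of our own isolated controls shedding reliably. I only need to know whose pellets are whose. About ten minutes in a clean 1-L plastic beaker will tell me that. I can repeat the collection across the shedding period and average the counts for each animal.

Sharing a cage costs independence, so I'll assign treatments to whole cages at random and fit a random cage effect. I'll also scale the animal number by 1 + 3ρ, with ρ the correlation between cagemates. I am rewriting the draft with several cages of four in each arm.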